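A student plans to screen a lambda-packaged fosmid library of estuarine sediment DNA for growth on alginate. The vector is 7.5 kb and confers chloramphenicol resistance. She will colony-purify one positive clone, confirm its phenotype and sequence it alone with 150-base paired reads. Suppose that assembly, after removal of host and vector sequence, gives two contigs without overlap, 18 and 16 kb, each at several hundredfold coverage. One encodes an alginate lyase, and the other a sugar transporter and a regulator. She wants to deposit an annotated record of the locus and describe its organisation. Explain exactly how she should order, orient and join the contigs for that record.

The tempting reading is one insert with a small assembly gap. The contigs total 34 kb, or 41.5 kb with vector, comfortably inside lambda's packaging range of roughly 38 to 52 kb. But at several hundredfold coverage a chance gap is unlikely, so something caused the break. A repeat, a badly sequenced patch or a segment discarded as host could each hide a real connection.

Could two unconnected fragments give the same result? Two separate fosmids are unlikely, given colony purification and the fact that 25.5 and 23.5 kb are each too small to package. However, one circle containing vector, the 18 kb fragment, another vector and the 16 kb fragment comes to 49 kb, which also fits. Its internal cos site could escape cutting because the head would be insufficiently full on reaching it. The identical vector copies would collapse in assembly, and removing them would leave exactly two contigs with similar coverage and no overlap. That clone could pass purification and retesting, and a lyase alongside a transporter and regulator is too commonplace to prove linkage.

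I think this is a serious possibility, though the lengths alone cannot decide it. She should return to the unfiltered reads and see what adjoins all four contig ends. One insert predicts two vector junctions and vector depth similar to the contigs. Two inserts predict four junctions and about double the vector depth.

If there are four, she should deposit two separate sequences, possibly from different organisms, and claim no order, orientation or shared locus. If there are two, she should orient the contigs with those ends outward, then amplify and sequence across the inner ends, joining them only through the recovered sequence and describing the result as the cloned insert. Until then, she should leave them unjoined, without even a run of Ns between them.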